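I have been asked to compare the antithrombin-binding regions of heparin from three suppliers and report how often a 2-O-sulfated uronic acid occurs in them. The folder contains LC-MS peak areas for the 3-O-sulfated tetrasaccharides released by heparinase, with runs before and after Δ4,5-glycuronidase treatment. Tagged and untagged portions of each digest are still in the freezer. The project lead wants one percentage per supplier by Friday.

These peaks arise when heparinase leaves an unsaturated terminal uronic acid, which glycuronidase may then remove. A 2-O-sulfate blocks removal, but 3-O-sulfated tetrasaccharides often survive without one, so summing survivors could inflate my percentages.

I will first treat fresh aliquots with Δ4,5 2-O-sulfatase alone, looking for peaks that convert to products 79.96 Da lighter at different retention times. Their untagged counterparts should have absorbance maxima about 2 nm below those of free 2-OH references, near 232 nm. I will count peaks where both tests agree and list conflicts as tentative.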